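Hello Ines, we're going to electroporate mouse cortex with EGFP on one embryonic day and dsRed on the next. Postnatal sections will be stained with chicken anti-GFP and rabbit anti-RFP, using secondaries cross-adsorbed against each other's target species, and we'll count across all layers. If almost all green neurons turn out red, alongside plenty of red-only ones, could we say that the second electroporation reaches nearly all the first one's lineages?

Most people would query the secondaries, but cross-adsorption makes a species mix-up unlikely. I'd look at the primaries, whose selectivity you're taking on trust. Mistaken recognition needn't be mutual, so a clean single-positive class in one colour says nothing about errors in the other. Your red-only neurons would show that dsRed gives no green signal. EGFP could still be giving red, and you'd overestimate how many lineages were hit twice.

Some rabbit anti-RFPs bind EGFP and produce exactly your pattern without any co-expression. That's known from cultured cells, so it needs testing in your sections. Give some embryos only the first electroporation, and stain and image their brains identically, with both antibodies. Their green neurons should lack red. If they show red that goes when you omit anti-RFP, switch antibodies and retest, or count native dsRed in spare sections without anti-RFP, accepting the loss of dim cells.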